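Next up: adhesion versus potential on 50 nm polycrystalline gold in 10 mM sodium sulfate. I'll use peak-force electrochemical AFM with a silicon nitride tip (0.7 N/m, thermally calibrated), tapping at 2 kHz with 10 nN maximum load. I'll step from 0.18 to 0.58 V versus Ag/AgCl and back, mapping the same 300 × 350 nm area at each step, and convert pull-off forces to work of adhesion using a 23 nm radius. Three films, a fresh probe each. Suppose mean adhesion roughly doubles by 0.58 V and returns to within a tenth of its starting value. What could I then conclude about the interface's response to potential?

Your return sweep does much of the work here. Tapping at 2 kHz means millions of contacts, and because pull-off scales with radius, blunting could raise adhesion. To explain your result, though, the radius would have to roughly double and then shrink again as you lowered the potential. Wear doesn't reverse. Recovery to within a tenth puts net wear or contamination at around 10%, against a 100% effect, and a repeat with three fresh probes makes chance tip changes implausible.

The conversion to work of adhesion deserves more caution. It was developed for a smooth elastic sphere on a flat surface, whereas your gold has grains with curvature that may be comparable to the tip's. Grain tops lower pull-off and grooves can raise it, so the absolute value could be off by tens of percent or more. But you map the same area each time, so that geometric factor largely cancels in the ratio. The method also assumes that the surface stays intact, which is reasonable because 0.58 V is below bulk gold oxidation in this electrolyte.

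You could conclude that potential controls adhesion at this gold, electrolyte and silicon nitride contact largely reversibly, with about a twofold increase over 0.4 V and little lasting change to either surface. The direction fits increasingly positive gold attracting a tip whose oxidised surface is probably negative, with sulfate adsorption and interfacial water rearrangement possibly contributing. Pull-off alone won't separate those contributions. Report the ratio as your firm result, and the converted values as effective tip-sample work of adhesion for a nominal 23 nm radius, which is a different quantity from the surface energy of gold.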